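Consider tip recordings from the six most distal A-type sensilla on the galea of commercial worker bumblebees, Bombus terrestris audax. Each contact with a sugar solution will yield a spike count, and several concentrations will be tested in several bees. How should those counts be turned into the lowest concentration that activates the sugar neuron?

First restrict the data to sensilla 1–3. The reason follows from what a count contains.

At concentration c, write the expected count as N(c) = S(c) + W(c), where S is sugar-evoked firing and W is the remaining water-evoked firing. In practice, spike sorting does not separate them. Water alone gives W(0), so

N(c) − N(0) = S(c) + [W(c) − W(0)].

Blank subtraction recovers S only when the bracket is zero, and a position term needs the same constancy. But lactose, xylose and mannose above about 10 mM shut W down. Its behaviour in stimulating sugars such as sucrose is unsettled.

Since W cannot fall below zero, suppression can produce an underestimate of at most W(0). Choosing positions with small W(0) therefore limits the error. Sensilla 4–6 fire more to water than 1–3, which determines the choice.

Small W(0) is not necessarily zero, so water remains the reference. Fit the counts from sensilla 1–3 with bee as a random effect, compare every concentration with water, and take the lowest that exceeds it at post hoc p<0.05.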